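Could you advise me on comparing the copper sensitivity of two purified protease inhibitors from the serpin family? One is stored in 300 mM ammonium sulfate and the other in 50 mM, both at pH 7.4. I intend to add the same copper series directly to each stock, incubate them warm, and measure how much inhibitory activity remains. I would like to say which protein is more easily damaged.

Match the buffers first. High ammonium sulfate suppresses copper inactivation of free PAI-1, and it may do likewise for your serpins, making the high-salt one look tougher. Exchange both into one buffer with low, equal ammonium, such as 50 mM MOPS with 50 mM ammonium sulfate. Titrate copper there, restoring pH 7.4 and matching protein concentration, temperature and time. Normalise each to its own incubated copper-free control. Sensitivity may not return immediately, so recheck a flat curve later and look for chelators. Rank the proteins only by curves obtained in that shared buffer.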